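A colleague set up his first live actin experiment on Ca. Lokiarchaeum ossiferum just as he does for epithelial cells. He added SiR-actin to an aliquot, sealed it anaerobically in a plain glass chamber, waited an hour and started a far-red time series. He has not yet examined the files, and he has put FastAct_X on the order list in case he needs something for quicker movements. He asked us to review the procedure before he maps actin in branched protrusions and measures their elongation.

The change that matters most is the reagent. SiR-actin labels Lokiarchaeum very poorly, so dim protrusions in these files would not mean that they lack actin. FastAct_X is no remedy, since its advantages in animal cells do not carry over and it is also very faint here. He should amend the order to SPY650-FastAct, the original version, which marks the cell body and dynamic protrusions.

For the repeat, he should mix stock into the culture at 1:1,000 and extend the wait to three hours or longer. His one-hour habit has not been validated for this organism. The anaerobic loading and plain glass can stay.

He also needs a dye-free chamber from that culture, filmed by phase contrast, because FastAct leaves protrusions elongating about half as fast. Support for that exact proportion is limited, and comparing his two chambers will let him check it. After aligning on cell bodies, he can calculate length change over time from kymographs. His actin map should come from the stained chamber, and his reported elongation rate from the dye-free one.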